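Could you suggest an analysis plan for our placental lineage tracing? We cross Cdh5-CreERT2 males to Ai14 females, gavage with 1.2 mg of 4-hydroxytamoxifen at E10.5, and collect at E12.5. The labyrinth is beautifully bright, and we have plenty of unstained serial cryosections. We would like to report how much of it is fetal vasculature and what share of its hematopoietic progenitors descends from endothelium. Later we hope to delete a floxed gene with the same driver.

Measure vessels with an endothelial stain, because tdTomato will overestimate them. This driver also labels trophoblast bordering maternal blood, probably because those cells express Cdh5. Bringing Cre through the father does not prevent it, since trophoblast belongs to the conceptus.

1. Sketch the expected pattern. Starting from maternal blood, you should meet labeled sinusoidal giant cells, labeled syncytiotrophoblast layer I (SynT-I), unlabeled SynT-II, and mostly labeled fetal endothelium. Expect red invasive trophoblast around decidual vessels too.

2. Stain tdTomato together with MCT1 for SynT-I and MCT4 for SynT-II, and resolve the layers by confocal microscopy. This step matters most, because MCT4 alone would persuade you that trophoblast is spared. Red signal on the maternal side of the MCT4 band should belong to SynT-I or to giant cells with large nuclei.

3. Stain adjacent sections for Endomucin or CD34, and divide the area of vessels they outline by labyrinth area.

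4. Require c-Kit, nuclear RUNX, and a position inside a fetal vessel to call a progenitor. Sinusoidal giant cells can be both red and strongly c-Kit-positive.

5. For each cell type, divide reporter-positive, marker-positive cells by all marker-positive cells, substituting length or area for syncytia. Expect roughly 70% for progenitors.

6. Keep claims about origin narrow. Your pulse also labels aortic endothelium, so red progenitors may have immigrated. Hoxa13-Cre is a useful comparison, as it marks allantoic derivatives, including virtually all placental endothelium, but almost no placental progenitors.

7. In the knockout, test deletion directly in both endothelium and trophoblast. Ai14 recombines readily and cannot vouch for another allele.

Pulsing at E7.5 would not solve the problem. It labels few labyrinth endothelial cells or progenitors, but marks most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

The evidence is thin, and the extent of trophoblast labeling is unknown. Check it in your sections, and again whenever you change dose, stage, reporter, or Cdh5 line.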